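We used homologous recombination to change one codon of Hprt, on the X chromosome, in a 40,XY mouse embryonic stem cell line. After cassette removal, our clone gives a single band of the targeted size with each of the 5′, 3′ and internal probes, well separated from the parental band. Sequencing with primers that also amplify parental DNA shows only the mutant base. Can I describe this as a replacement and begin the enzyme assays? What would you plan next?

Yes, you can go ahead. Correct Southern fragments leave room for doubt when a second, untargeted chromosome contributes the normal sequence. In that setting, targeting could have created a large tandem duplication with a normal copy beside the mutant one, and you would attribute its band and base to the other chromosome. You would then need to measure dosage or remove that chromosome by breeding.

Your cells have a single X, so nothing could provide that cover. A retained normal copy would have appeared as a parental-sized band and a second sequencing peak. You see neither, which excludes it without a separate copy-number assay.

I would proceed in the ordinary way:

1. File the blots and trace with their parental controls, and state that the mutant sequence replaced the normal one.
2. Describe the clone as hemizygous, and freeze early-passage stocks.
3. Measure enzyme activity alongside parental cells grown under the same conditions.
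4. Measure HPRT protein in those lysates, so that you can distinguish reduced abundance from reduced activity per molecule.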